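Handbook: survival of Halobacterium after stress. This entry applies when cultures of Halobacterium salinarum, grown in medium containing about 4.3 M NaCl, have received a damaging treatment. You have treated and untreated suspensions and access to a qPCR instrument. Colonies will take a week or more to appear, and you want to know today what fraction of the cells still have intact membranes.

1. Resuspend pelleted cells in 2 M NaCl, 25 mM KCl and 15% sucrose. Brine weakens propidium monoazide (PMA), which blocks dead-cell DNA amplification. Sucrose protects live cells at this lower salinity.
2. Add 5 mM EDTA for 10 minutes to disaggregate the S-layer, which apparently obstructs PMA.
3. Give half the sample 50 µM PMA, incubate both halves in darkness, then illuminate.
4. Amplify about 580 bp. Expect dead-cell delays above 10 cycles, against roughly 6 without EDTA or 3 with 100 bp.
5. Confirm that live controls barely shift, because the evidence covers one strain.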